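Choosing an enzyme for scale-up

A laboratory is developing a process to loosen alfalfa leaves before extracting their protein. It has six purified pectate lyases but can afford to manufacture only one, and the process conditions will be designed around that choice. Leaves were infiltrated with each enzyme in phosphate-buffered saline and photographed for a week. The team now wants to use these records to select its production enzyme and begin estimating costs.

A production decision inherits any bias in the screen behind it. Pectate lyases can have optima anywhere from about pH 4 to 9, and one that collapses tissue within hours at its optimum may do almost nothing near neutrality. The saline screen could therefore eliminate the best candidate. Phosphate also precipitates the calcium these enzymes need. Before costing anything, repeat the comparison with each enzyme at its own optimum.

1. Locate the optima. Prepare overlapping 50 mM acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10, containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Combine 190 µL with 10 µL of desalted enzyme and monitor 235 nm against matching blanks. Product formation, in µmol per mL of reaction per minute, equals the slope per minute divided by (4.6 × path length in cm).
2. Dialyze each candidate into phosphate-free buffer at its peak, or as close as stability permits. Centrifuge, then remeasure protein and activity.
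3. Bring all candidates to one concentration between 0.3 and 0.5 mg/mL, with equal calcium. Dilute if the responses saturate.
4. Infiltrate each beside its final dialysate and an inactivated preparation, preferably a catalytically dead variant. Should dialysate alone cause injury, weaken the buffer or moderate its pH.
5. Score against these controls at five hours and daily for up to a week, keeping softening distinct from dry necrosis.
6. Reassay poor performers before eliminating them, and attach a pH to every rank.

The leading enzyme and its pH then go forward together into process design. If protein extraction later dictates a fixed pH, compare the candidates again at that value on harvested alfalfa before committing to manufacture.

The direct support for this approach is narrow and does not separate pH from buffer composition. Including a shared-buffer series in the repeat shows whether the choice of enzyme actually changes.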